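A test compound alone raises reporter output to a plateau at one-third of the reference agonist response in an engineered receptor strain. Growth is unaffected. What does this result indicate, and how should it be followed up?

This most likely indicates partial agonism: the compound activates the receptor, but less effectively than the reference even at saturation. Normal growth argues against toxicity, although limited solubility or signal interference can also produce a low plateau.

The most informative follow-up is to titrate the compound against the reference agonist held near its EC80. A partial agonist sharing the same site should pull the response down towards its own one-third plateau. Use eight to ten threefold dilutions, matched solvent and three independent cultures.

Alongside that, run these controls:

- Test a strain lacking the receptor, plus cell-free wells. A rise in either means signal is arising independently of the receptor.
- Test a constitutive reporter to detect quenching or general effects on expression.
- Check the top doses for precipitate, since a full agonist can plateau early when no more dissolves.

If competition occurs and the controls are clean, report the EC50 and the maximum relative to the reference, after subtracting vehicle. If it doesn't, consider limited uptake or a separate binding site, and run full reference curves at several fixed compound concentrations. Finally, confirm with a native target gene in the original organism, because apparent efficacy depends on receptor abundance, and a partial agonist may act mainly as an inhibitor where the natural signal is present.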